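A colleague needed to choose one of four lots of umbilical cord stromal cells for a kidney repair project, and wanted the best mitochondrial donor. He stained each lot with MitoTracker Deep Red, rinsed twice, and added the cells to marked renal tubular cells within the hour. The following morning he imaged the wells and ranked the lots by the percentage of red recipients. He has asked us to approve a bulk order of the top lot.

The order should wait, because this ranking may reflect which lot releases the most dye. His rinses cleared the staining solution, but the donors entered co-culture while still giving off dye, which tubular cells can concentrate in their own mitochondria. A lot that loads heavily or retains dye poorly could win without donating more organelles.

The essential correction is a day of washout before mixing. He should stain each attached T75 culture for 20 minutes at 37°C with 100 nM dye in 10 mL complete medium, rinse well with PBS, and perform five washes with 10 mL growth medium. The flasks should then sit in 12 mL dye-free medium at least overnight, with 24 hours preferred and the same interval for every lot. At harvest he should discard the medium, rinse with PBS, trypsinize, neutralize and centrifuge. Each pellet needs two 10 mL medium washes before being counted and mixed 1:1 with recipients.

Each lot also needs its own leakage control in every run, with donors suspended over recipients in a 0.4 µm insert throughout the assay. The percentage of positive recipients there, less the percentage with unstained donors, is the background.

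Because the basis for 24 hours is limited to imaging of a few cell types with one dye, he should first compare 1, 6, 16 and 24 hours. A suitable interval gives almost no background or shift in median fluorescence for any lot. Donor mitochondria must also remain bright, or a fast-growing lot could be penalized for diluting its label.

Even then, dye could move through direct contacts. He should score separate labeled organelles within confocal stacks, distrust evenly stained networks, and look for movement by time-lapse. We can approve the purchase once the new ranking is in hand and the leading result holds with a mitochondrially targeted fluorescent protein.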